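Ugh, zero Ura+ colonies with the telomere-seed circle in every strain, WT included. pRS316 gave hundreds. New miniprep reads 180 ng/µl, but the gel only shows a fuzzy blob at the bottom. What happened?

Your miniprep most likely contains almost no plasmid. A fuzzy blob at the bottom is usually RNA, which absorbs at 260 nm and would account for the 180 ng/µl. The pRS316 result clears your cells, reagents and plates.

I'd first suspect missing or tired RNase A in the resuspension buffer, together with poor plasmid yield from old antibiotic, an overgrown culture or a wash lacking ethanol. RNA alone wouldn't erase the plasmid band. The other possibility is plasmid degraded by nuclease, especially if you used an endA+ host such as HB101 or Stbl3.

To tell them apart, treat 5 µl with RNase A for 15 minutes at 37°C and run it beside untreated prep and pRS316. If the blob disappears, it was RNA. If it stays, it's degraded DNA, so use the kit's extra nuclease wash or change host.

Either way, reprep from two or three fresh colonies with fresh antibiotic and RNase A at 100 µg/ml. Telomere repeats can delete in E. coli, so grow at 30°C, ideally in a recA endA strain such as NEB Stable. Before transforming, check for a proper band, confirm the seed by digest or sequencing, and quantify against the ladder or by Qubit. If those preps are empty too, retransform E. coli from the original stock.

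If good DNA still gives nothing, check that this circle has an ARS, since without one it won't transform efficiently uncut.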